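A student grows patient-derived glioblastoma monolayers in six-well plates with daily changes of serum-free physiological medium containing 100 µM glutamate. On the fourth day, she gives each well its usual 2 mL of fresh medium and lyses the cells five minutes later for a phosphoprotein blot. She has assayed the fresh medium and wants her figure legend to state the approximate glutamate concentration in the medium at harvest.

1. When would quoting the fresh concentration mislead?

It would mislead for next-day harvests. Such cultures can exhaust glutamate within about 3 hours, spending 21 near zero, so day-old medium reveals supply rather than uptake rate.

2. Does that affect her legend?

No, she harvested after five minutes. Even losing 60 µM hourly would remove only 5 µM. She should write "approximately 100 µM" and give the timing.

3. How could she confirm this?

Evidence on clearance differs between laboratories, so she could assay medium from a spare well at five minutes.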